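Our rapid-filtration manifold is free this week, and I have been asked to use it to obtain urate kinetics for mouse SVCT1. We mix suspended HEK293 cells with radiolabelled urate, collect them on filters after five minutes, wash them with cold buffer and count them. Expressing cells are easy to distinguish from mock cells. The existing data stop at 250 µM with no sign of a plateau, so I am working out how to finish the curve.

Most people would first stir more urate into neutral buffer, but undissolved solid would make my top concentrations meaningless. They might then reject pH 10, reckoning that dianion formation costs half the uptake and stress costs more. I should not apply either discount. Five-minute urate transport by SVCT1 is roughly unchanged there, although nobody knows why, and collecting cells on filters does not change the transporter.

With so little evidence behind this, I want confirmation in my own suspensions. I will test 10 µM urate in sodium-matched buffers at pH 7.4 and 10, the latter containing 20 mM CAPS, and check dye exclusion and linearity with time. Filter counts per milligram of protein per minute, over counts per microlitre of medium, give clearance. After subtracting each mock, I want a ratio close to one with a reasonably tight confidence interval.

If I get it, I will redo every concentration at pH 10, up to 1.5 mM, and fit clearance × S to Vmax × S/(Km + S). Those will be alkaline constants, since both could shift together without altering tracer uptake.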